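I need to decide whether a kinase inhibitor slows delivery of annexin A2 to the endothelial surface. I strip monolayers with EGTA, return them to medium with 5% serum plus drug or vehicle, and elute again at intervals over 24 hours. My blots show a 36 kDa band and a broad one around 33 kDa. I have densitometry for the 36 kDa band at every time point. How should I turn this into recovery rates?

Hold off on fitting, because your 36 kDa signal reflects both delivery and survival. A drug that increased clipping would appear to slow export.

The broad lower band probably holds two products, one from plasmin and one from a chymotrypsin-like enzyme likely supplied by serum. Antiplasmin by itself would leave the latter working, and chymostatin by itself would leave plasmin.

1. Repeat the time course with freshly prepared 30 µM chymostatin plus 0.66 µM α2-antiplasmin in both drug and vehicle wells from the moment recovery starts.
2. Include unprotected and singly inhibited controls, since this approach rests on qualitative work in one cell line. With a C-terminal antibody, require that the combination leaves only traces below 36 kDa.
3. Collect the medium, because blocking plasmin can increase release of membrane-bound annexin A2. Clear it at 2,000×g for 5 minutes, pellet at 17,000×g for 30 minutes, and blot the pellet.
4. Compare the early slopes of unsaturated 36 kDa signal, normalized to cell number. Report these as net surface accumulation under protease inhibition, alongside the released pool.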